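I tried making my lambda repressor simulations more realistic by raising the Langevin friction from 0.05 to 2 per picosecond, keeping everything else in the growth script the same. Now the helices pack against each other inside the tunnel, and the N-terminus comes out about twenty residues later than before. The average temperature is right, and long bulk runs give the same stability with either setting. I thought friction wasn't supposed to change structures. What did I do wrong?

You probably kept the same time per residue while slowing the chain's motion up to fortyfold, which amounts to translating that much faster. Friction leaves equilibrium unchanged, as your bulk runs show, but growth is a nonequilibrium process. Residues most likely now arrive before earlier ones can diffuse out, so the chain piles up and packs in the tunnel.

1. Stop growth in a few jammed snapshots and continue at 0.05 per picosecond. If the chain unpacks and emerges, the effect is kinetic.
2. If it stays stuck, check for beads caught in the wall, and regrow from an earlier length.
3. For a cheap cross-check, grow at low friction with a fortyfold shorter dwell, which should produce similar crowding.

I'd go back to 0.05 for production. Low friction is a standard way to speed up sampling, and realism comes mainly from matching the ratio of elongation time to the times for folding and for transport along the tunnel.

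If you need 2 per picosecond, time a released chain's escape from the tunnel at both settings, starting from unjammed conformations, and lengthen the dwell by that ratio, which may be less than forty. That is only a rough guide, so at whichever friction you use, compare with a dwell ten times longer to check that the emergence length and mean native contacts at each chain length have stopped changing.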